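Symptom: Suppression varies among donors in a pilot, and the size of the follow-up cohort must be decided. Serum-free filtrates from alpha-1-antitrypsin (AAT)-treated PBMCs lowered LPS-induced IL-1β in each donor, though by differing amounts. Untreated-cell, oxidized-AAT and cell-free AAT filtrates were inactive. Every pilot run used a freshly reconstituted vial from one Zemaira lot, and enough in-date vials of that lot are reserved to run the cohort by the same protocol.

A hasty calculation from the best responder would overstate the effect and recruit too few donors. Use the whole pilot, including its spread.

A pilot can mislead more seriously when the AAT preparation changes. Suppression tracks free Cys232 thiol, so an effect obtained with thiol-rich Zemaira may vanish with thiol-poor Prolastin, and rankings from ATP-triggered assays run the other way. Here the pilot and cohort share one lot, one handling procedure and one stimulus. The material has already shown activity, so an ordinary paired power calculation is appropriate.

1. Average technical replicates within each donor and condition. The donor is the independent unit.
2. For each donor, take the natural logarithm of secreted IL-1β with AAT filtrate divided by that with untreated-cell filtrate. This ratio accommodates differing baseline responses to LPS.
3. Calculate the mean and standard deviation, s, of these log ratios.
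4. Choose the smallest reduction worth detecting, and check that the pilot makes it plausible. Convert that fraction, r, to d = |ln(1 − r)|. A 25% reduction gives about 0.29.
5. For 80% power at a two-sided 5% level, estimate n = 7.85 × (s/d)² + 2 and round up. Confirm the figure with paired t-test power software.
6. Repeat with a larger s, because small pilots estimate variability poorly, and allow for failed cell isolations.
7. Run the cohort as piloted. Incubate PBMCs with 4 mg/ml AAT for 30 minutes without serum, filter at 3 kDa, and culture fresh PBMCs in the filtrate with 1 µg/ml LPS for six hours. Keep all three controls.
8. Test the mean log ratio against zero, then back-transform it and its confidence interval to report percentage suppression.

Go ahead with recruitment using the reserved vials.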